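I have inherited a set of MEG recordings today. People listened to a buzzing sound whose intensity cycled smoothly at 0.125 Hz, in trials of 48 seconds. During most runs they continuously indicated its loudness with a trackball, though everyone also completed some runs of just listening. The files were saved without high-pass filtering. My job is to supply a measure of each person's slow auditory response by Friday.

My instinct is to sum harmonics, but the rating repeats with the sound. That task can add peaks at 0.25 and 0.375 Hz while hardly altering the fundamental, and magnetic sensors pick up task activity too. I'll use 0.125 Hz alone. A harmonic gets in only if the listening runs contain it, and its estimate must come from them. The supporting evidence is slim and comes from EEG, so I'll compare run types at every frequency, including the fundamental.

Brief responses to each intensity rise could also fake a slow wave, so they must go first, identically everywhere. I'll keep trial − a + b, where a is the trial's 0.5-second moving mean, and b is a after a 2-second median filter and a Gaussian 1 second wide at half maximum.

Six whole cycles give bins about 0.021 Hz apart. At preselected sensors, my score is therefore L(0.125) − [L(0.104) + L(0.146)]/2, with L being trial-averaged log power.

Unless group scores exceed zero and phase coherence beats a random-phase null, Friday's answer will be that there is no reliable response.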